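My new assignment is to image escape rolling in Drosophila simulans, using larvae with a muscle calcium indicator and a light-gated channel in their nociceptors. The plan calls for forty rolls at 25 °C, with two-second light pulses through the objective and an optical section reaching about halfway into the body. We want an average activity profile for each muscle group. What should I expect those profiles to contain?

I notice that I would be provoking the movement from the very place where I watch it, while seeing only part of the body. Wherever a response is steered by its stimulus, that arrangement can put the same stage in view over and over. Averaging more trials just makes the incomplete picture look more reliable.

Here the pulse could set which side of the bend faces the lens. My profiles might then be full of rising signals, and I might label a muscle unused because it works during the phase I rarely see.

Geometry alone doesn't tell me which phase wins. In melanogaster, larvae roll toward nociceptive input, and about four fifths of rolls triggered through the objective show the near muscles contracting, probably because the closest nociceptors get more light. For simulans that is only a suspicion, so I will score every roll for visible phase, separately from rotation direction and before excluding any. I will average the two kinds of view separately. If relaxation proves scarce, I will collect more rolls or see whether we can activate the downstream Goro command neurons, which gives both views in melanogaster.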